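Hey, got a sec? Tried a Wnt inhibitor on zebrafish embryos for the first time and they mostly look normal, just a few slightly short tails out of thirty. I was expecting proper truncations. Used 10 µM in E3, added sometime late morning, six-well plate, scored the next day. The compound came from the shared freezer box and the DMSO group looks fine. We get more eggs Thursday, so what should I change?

I'd change the timing first. If they were laid at lights-on, late morning could be fine, but you don't know the stage, and strong truncations need the drug working by gastrulation. Collect eggs within a 15 to 20 minute window, keep them at 28.5 °C, and treat at about 3 to 4 hpf, leaving the drug on overnight.

Since you may well have been early enough, the shared stock and the dose are just as worth testing. Make a fresh DMSO stock from powder if you can, and check which compound it is. IWR-1 often works around 10 µM, but needs to be the endo form, as exo is the weak control. XAV939 can need more. Porcupine inhibitors such as IWP-2 or Wnt-C59 block secretion, so they act with a lag and are best added early, and IWP-2 precipitates easily.

On Thursday, I'd run 5, 10, 20 and 40 µM fresh compound, 10 µM old stock, and a vehicle control, which fills one plate. Use about 20 embryos in 3 to 4 ml per well, with DMSO matched at 0.5% or so. Premix the drug in warm E3, check for crystals, and remove nearly all the old medium before adding it. If you have spare eggs, add a 10 µM group at shield stage (6 hpf) and an early dechorionated group on agarose.

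Score at 24 and 48 hpf, when short tails are easier to see. Fresh beating old implicates the stock, early beating shield means timing, and an effect only at higher doses or without chorions means exposure.

If they all still look normal, check a Wnt reporter or axin2 expression after a few hours of treatment, and borrow an inhibitor that's known to work in fish.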